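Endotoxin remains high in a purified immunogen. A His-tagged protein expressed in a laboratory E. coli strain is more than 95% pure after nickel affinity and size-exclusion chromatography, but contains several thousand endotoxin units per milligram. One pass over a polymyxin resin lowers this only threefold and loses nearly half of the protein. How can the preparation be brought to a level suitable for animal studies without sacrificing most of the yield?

I would rebind the protein to nickel resin and wash it with Triton X-114. Endotoxin is probably associated with the protein, which would explain both the copurification and the polymyxin losses. Detergent separates them while the protein stays bound.

Try a few milligrams first. At 4 °C, wash with 50 column volumes of binding buffer containing 0.1% Triton X-114, 300 to 500 mM NaCl and 10 to 20 mM imidazole. Keep it cold, because the detergent clouds at about 22 °C. Follow with at least 20 volumes without detergent, then elute and desalt into endotoxin-free buffer. This often lowers endotoxin a hundredfold or more with around 80% recovery or better, and can be repeated. Use fresh resin and pyrogen-free plasticware, and avoid your old size-exclusion column until it and the system have been cleaned with 0.5 M NaOH, as they can put endotoxin straight back.

If more removal is needed, add anion exchange. A basic protein will flow through a Q resin near neutral pH while endotoxin binds, whereas an acidic one needs a salt gradient. Alternatively, mix with 1% Triton X-114 on ice for 30 minutes, warm to 37 °C for 10 minutes, spin warm and keep the upper phase. Two or three rounds usually suffice, followed by detergent-adsorbing beads, but hydrophobic proteins can be lost. If these fail, express the protein in ClearColi or a eukaryotic host.

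Set the target by dose. For mouse immunogenicity work, aim below about 1 EU per injection, or 0.1 EU when comparing adjuvants. At 10 µg per dose, those correspond to 100 and 10 EU/mg.

Assay the final protein before adding adjuvant, at several dilutions with a spike recovery control, because residual detergent can give falsely low readings. Triton also absorbs at 280 nm, so measure yield by BCA after desalting, and confirm that the protein is still folded and unaggregated.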